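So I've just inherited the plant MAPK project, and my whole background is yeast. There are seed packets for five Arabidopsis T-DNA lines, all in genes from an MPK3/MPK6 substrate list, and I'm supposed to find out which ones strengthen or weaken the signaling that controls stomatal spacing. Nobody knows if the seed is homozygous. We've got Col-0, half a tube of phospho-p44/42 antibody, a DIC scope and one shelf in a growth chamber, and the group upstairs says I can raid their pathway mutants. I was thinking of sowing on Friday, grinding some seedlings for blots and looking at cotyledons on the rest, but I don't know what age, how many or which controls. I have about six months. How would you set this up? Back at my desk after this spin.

Sow on Friday, but for genotyping and seed. Hold the blots, because substrates can affect spacing without changing MPK3/6 phosphorylation, and whole seedlings dilute the stomatal lineage.

1. Sow about 16 seeds per line plus Col-0, stratify for three days at 4 °C, and grow at 22 °C in long days. Genotype with flanking and border primers from T-DNA Primer Design, since kanamycin resistance often silences.
2. Meanwhile, get erecta, tmm and heterozygous yda in Col-0 from upstairs, and practice scoring them. Cross your lines to erecta and tmm at first flowering, as sensitized backgrounds can expose redundant genes.
3. In month three, check transcript loss by RT-PCR and grow homozygotes and wild-type siblings on half-strength MS. Clear ten-day cotyledons in ethanol and acetic acid, then chloral hydrate.
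4. Score the abaxial side blind, using 10 to 15 seedlings per genotype in three sowings. Record clusters and stomatal index (stomata over all epidermal cells). More stomata or clusters suggest the gene normally supports signaling, while fewer suggest it opposes it.
5. In months five and six, score genotyped F2s for your best two lines, which should fit your shelf. Order second alleles now to confirm hits.

Save the antibody for those hits, and freeze seedlings immediately, because wounding activates MPK3/6 within minutes.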